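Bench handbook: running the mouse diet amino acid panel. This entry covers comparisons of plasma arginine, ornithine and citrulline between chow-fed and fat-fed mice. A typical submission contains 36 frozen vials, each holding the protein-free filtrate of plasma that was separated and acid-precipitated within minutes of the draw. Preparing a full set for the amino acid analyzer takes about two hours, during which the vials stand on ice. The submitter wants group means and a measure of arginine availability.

1. Thaw the whole set on ice and prepare it as one batch. Shared reagents and calibration keep the groups comparable. A two-hour wait is a concern for mouse whole blood, where arginine can fall steeply and ornithine rise despite chilling, probably through arginase. Untreated plasma contains that enzyme too. These vials hold promptly prepared, protein-free filtrate, so the enzyme is gone and ordinary batching is appropriate.

2. Check the labels against the submission sheet, then mix each vial and spin it briefly. Freezing can leave solutes unevenly distributed, and spinning recovers droplets from the lid. Keep the vials capped between transfers to limit evaporation.

3. Dilute equal volumes in the analyzer's loading buffer with the same amount of internal standard. The buffer provides a suitable pH for separation, and the standard accounts for variation in injection.

4. Prepare a blank, calibrators and a pooled control with acid content matching the samples. These reveal contamination, convert peak areas to concentrations and track precision.

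5. Randomize the injection order and repeat the pooled control at intervals. This keeps instrument drift from masquerading as a diet effect.

6. Review the chromatograms and apply all dilution factors, including that from acid precipitation. The reported concentrations must refer to the original plasma. Dilute and rerun anything above the calibration range.

7. Calculate arginine/(ornithine + citrulline) for each mouse. Look over the individual values before averaging, since a mislabeled vial or badly integrated peak can distort a small group.

8. Report the group means and their difference with a confidence interval, counting each mouse once. Interpret the comparison as usual. The time these extracts spent on ice calls for no adjustment or repeat bleed.

9. Return the remaining filtrate to −80°C, so that it is available if an injection needs repeating.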